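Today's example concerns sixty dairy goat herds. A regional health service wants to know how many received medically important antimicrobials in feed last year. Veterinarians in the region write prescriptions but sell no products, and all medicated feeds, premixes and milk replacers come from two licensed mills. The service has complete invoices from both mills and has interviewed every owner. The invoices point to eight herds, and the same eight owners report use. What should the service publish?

Before we accept that agreement, let us ask how a drug could reach the trough. Where veterinarians sell premixes themselves, the mill never records the sale, and the owner may forget a short outbreak treatment. The two sources then overlook the same herds, and we need veterinary prescriptions and sales records to find them.

Now look at who supplies these goats. The veterinarians sell nothing. Even a single bag for a week of sick kids has to come from one of the two mills, and we hold the invoices from both. A treatment that slipped the owner's mind would still be on paper.

So the service can go ahead and publish eight herds out of sixty, or about 13%. If it also wants grams of drug, it multiplies the kilograms in each delivery by the concentration in milligrams per kilogram and divides by a thousand. We call those amounts purchased, since an invoice cannot show what the animals ate. There is no reason here to search clinic accounts for additional herds.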